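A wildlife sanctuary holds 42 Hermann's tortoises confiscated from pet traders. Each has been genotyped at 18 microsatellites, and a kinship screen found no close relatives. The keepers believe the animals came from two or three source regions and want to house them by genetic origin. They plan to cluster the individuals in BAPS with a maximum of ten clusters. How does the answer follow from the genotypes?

Each tortoise draws its alleles from its source population's frequencies. Assuming random mating and independent loci, the likelihood is a product over clusters and loci. Integrating out the frequencies under Dirichlet priors gives every partition an exact log marginal likelihood, logML. With a uniform prior over partitions, it follows that

posterior odds of A over B = exp(logML_A − logML_B).

The task is therefore to find the highest score. BAPS searches from an initial partition whose fineness is limited by the maximum K. With roughly a thousand individuals or more, small, weakly differentiated populations can start buried in large clusters and never emerge. Such data call for a benchmark score from clustering sampling sites, and often a maximum in the hundreds.

Here there are 42 animals. Ten starting clusters average about four tortoises each, so the start is already fine enough for small groups to surface.

Run the planned analysis about ten times. Check that the runs agree and return fewer than ten clusters, then use the highest-scoring partition to group the tortoises.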